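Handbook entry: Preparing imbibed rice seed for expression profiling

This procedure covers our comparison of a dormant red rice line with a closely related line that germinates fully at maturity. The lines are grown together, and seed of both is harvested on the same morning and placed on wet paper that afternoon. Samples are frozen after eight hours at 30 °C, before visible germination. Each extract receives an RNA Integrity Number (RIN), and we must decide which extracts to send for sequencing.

When seeds lose dormancy through months of warm, dry storage, their RIN can sit about two units below that of dormant seeds even after imbibition, and the design must allow for this treatment effect. Here both lines are imbibed on the day of harvest. Neither has been afterripened, so ordinary quality control applies.

1. Extract both lines in mixed batches, so that the day of handling is not confounded with genotype.
2. Apply the facility's usual minimum RIN of 7 to every extract, because there is no storage history to justify relaxing it.
3. Inspect the trace of any failing sample and extract again from reserve tissue. Thawing, incomplete grinding and RNase contamination are the first things to check, and all can be corrected.
4. Prepare all libraries by the same standard method, so that counts are comparable. No extra incubation is needed to control for storage damage.
5. Confirm that replicates cluster sensibly, which helps catch swaps and outliers, and then compare the lines as usual.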